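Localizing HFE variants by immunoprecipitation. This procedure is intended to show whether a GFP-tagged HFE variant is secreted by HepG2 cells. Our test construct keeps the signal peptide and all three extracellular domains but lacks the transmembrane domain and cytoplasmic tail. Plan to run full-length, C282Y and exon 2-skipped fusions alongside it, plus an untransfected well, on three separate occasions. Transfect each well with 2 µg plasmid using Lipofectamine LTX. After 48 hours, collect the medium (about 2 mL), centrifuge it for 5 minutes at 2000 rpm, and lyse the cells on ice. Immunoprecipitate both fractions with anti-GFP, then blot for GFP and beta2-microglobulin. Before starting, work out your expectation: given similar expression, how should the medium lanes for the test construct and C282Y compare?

Expect a clear GFP-fusion band in the medium from the test construct, with beta2-microglobulin co-precipitating, and little or none of either in the C282Y medium lane. Both fusions should be evident in the lysates.

The test construct enters the ER through its signal peptide and retains the alpha3 domain needed to bind beta2-microglobulin. With no membrane anchor, the assembled protein should be secreted and accumulate over 48 hours. C282Y loses the alpha3 disulfide bond, binds beta2-microglobulin poorly and is largely held in the ER, where it also remains membrane-anchored.

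Could leakage from dying cells imitate secretion? Lipofection kills some cells, but all the transfected wells receive the same treatment, and the spin removes detached cells. With similar expression, any remaining debris should contribute only a faint background, which the C282Y and full-length lanes will reveal. That would not account for a strong band confined to the test construct's medium. Record that pattern as secretion of a soluble HFE–beta2-microglobulin complex.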